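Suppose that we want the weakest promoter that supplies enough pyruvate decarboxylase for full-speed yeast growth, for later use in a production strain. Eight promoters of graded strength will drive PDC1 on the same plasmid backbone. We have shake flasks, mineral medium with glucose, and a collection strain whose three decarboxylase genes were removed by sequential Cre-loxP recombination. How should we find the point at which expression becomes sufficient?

One much-modified lineage is being asked to represent normal cells. Established lineages often lose functions unrelated to their intended use, so a failure to respond may say more about the stock than about the treatment. HepG2 liver cancer cells have almost no RNA for the enzyme NSD1, and silencing it there probably reveals little about its importance elsewhere.

If our yeast has an unrelated growth defect, the curve of growth against expression will flatten early. We would mistake that plateau for sufficiency and choose a promoter too weak for a healthy production strain.

The plateau is informative only if well-expressed PDC1 restores something approaching wild-type growth. Begin by growing that transformant, the empty-vector host and the wild-type parent in the mineral medium. If rescue reaches only a small fraction of the parent's rate, such as 0.3, rebuild in the production background. Delete PDC5 and PDC6 with Cas9, then PDC1, maintaining the cells on ethanol and glycerol. Recheck recovery, and run the entire promoter series in the new host.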